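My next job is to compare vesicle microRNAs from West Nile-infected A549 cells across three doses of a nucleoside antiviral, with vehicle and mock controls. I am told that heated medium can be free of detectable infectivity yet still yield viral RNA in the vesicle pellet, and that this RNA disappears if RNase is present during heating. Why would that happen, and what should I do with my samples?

Losing infectivity does not require losing RNA, and the RNA that heat leaves is accessible to RNase during heating. Probably virions open while vesicles hold up better, although virions could be clumping and spinning out, or vesicles leaking as well. Whatever the cause, the combination works for one strain, at least, in A549 medium. Host RNA persists, with losses still unmeasured.

I will give every clarified sample, controls included, 1 U/mL RNase A for 30 minutes at 56°C before spinning and precipitating. After confirming inactivation by plaque assay, I will profile only pellets with negative viral RT-PCR results.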